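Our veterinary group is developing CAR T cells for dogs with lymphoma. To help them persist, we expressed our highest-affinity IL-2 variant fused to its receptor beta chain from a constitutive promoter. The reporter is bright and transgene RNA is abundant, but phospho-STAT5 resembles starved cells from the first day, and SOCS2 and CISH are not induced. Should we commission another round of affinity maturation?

The usual fix is tighter binding, but tight binding may be your problem. Potent ligands can barely signal when permanently attached to their receptors, while weaker ones keep working. Your readings suggest an upstream block, so compare surface and total fusion protein.

Rebuild with attenuated variants beside your current one, giving each several linkers. Remove cytokine, divide each construct's day-five reporter-positive fraction by its day-one fraction, and confirm the leaders with Bcl-2 and dye dilution. This advice rests on limited mouse evidence, so let that canine screen make the choice.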